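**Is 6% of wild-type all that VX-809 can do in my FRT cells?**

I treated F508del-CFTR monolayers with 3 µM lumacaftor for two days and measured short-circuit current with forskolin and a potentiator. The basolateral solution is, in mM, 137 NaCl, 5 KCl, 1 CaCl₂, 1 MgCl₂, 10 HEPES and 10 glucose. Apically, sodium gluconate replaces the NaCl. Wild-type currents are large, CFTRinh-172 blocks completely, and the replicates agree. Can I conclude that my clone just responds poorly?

Calling the clone a poor responder could blame the cells for something your buffer is doing. Neither solution contains phosphate, and lumacaftor-rescued current in FRT cells can read severalfold lower without it. Wild-type CFTR shows no such dependence, which is why the controls look fine while the percentage comes out small. Phosphate in your culture medium won't prevent this.

Remake both solutions with 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ in place of 4.9 mM KCl. Keep calcium out of the phosphate stock, titrate the finished mix to pH 7.4 at 37°C, and make sure it stays clear. Stick with sodium gluconate, because a sodium-free apical solution would abolish the gain.

Then repeat lumacaftor, DMSO and wild-type filters, and compute 100 × I(lumacaftor)/I(wild-type) from the CFTRinh-172 drops. This effect has not been widely replicated, so include phosphate-free filters matched for potassium, chloride and pH. Expect phosphate to raise the corrected current and leave wild-type about the same. Until then, describe your 6% as a phosphate-free measurement and a likely underestimate, and don't scale it up.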